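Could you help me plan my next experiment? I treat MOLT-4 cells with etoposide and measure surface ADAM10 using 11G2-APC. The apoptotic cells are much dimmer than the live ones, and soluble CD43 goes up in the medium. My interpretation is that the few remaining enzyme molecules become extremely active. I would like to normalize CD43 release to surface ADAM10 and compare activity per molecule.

Your denominator needs checking first, because it could greatly inflate that estimate. Rising shedding alongside collapsing 11G2 staining need not mean fewer molecules. Phosphatidylserine exposed during apoptosis probably tips the 11G2 binding site toward the membrane, out of the antibody's reach.

1. Make an independent abundance measurement your priority. Sort dye-excluding cells into annexin V-positive and annexin V-negative fractions, and verify their caspase status.
2. Treat equal cell numbers with membrane-impermeant biotin on ice. Quench, lyse, pull down with streptavidin and run a denaturing blot for mature ADAM10, with no-biotin and cytosolic-protein controls.
3. Divide the apoptotic signal by the live signal after subtracting each background, and do likewise for 11G2. A far higher blot ratio points to masking, while comparable drops point to real depletion. Nobody should assume that abundance stays constant, since that has not been established.
4. Measure CD43 release with and without GI254023X to identify the ADAM10-dependent share. This tells you about activity only.

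If you cannot get the independent measurement, report shedding and 11G2 epitope accessibility separately, and leave out the per-molecule claim.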